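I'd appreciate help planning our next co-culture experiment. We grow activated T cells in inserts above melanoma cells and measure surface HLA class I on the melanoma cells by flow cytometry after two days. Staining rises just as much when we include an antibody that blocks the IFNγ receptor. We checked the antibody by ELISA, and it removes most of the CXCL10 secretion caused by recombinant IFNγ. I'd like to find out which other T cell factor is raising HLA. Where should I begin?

Keep IFNγ on your candidate list. Surface HLA may plateau at much less cytokine than CXCL10 secretion does, so your antibody could pass the ELISA check while letting through enough signal for maximal staining.

1. Titrate IFNγ on melanoma cells alone for two days, collecting both readouts and diluting until HLA matches untreated cells.
2. Use the CXCL10 curve to convert your blocked ELISA value into an equivalent IFNγ dose. If that dose still raises HLA, blockade was too weak for that challenge.
3. Above all, set the antibody concentration on the cytometer. Use enough IFNγ to maximize HLA and cover plausible co-culture exposure, and find a nontoxic antibody dose that restores nearly basal staining.
4. Run medium, T cells and recombinant IFNγ, each with blocking or isotype antibody.
5. Cross-check with IFNG knockdown in the T cells, measuring cellular and secreted protein, since a small remainder may suffice.

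Pursue other factors if T cells still raise HLA when recombinant IFNγ no longer can. If you cannot achieve that blockade, record IFNγ's role as unresolved.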